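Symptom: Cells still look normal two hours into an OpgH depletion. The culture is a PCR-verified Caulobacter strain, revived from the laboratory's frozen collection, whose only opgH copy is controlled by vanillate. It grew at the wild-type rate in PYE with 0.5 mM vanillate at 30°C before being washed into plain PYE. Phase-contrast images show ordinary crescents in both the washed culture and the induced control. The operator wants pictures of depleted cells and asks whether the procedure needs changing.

Assessment: Two hours is too early to judge. Existing OpgH and its products take time to run down, and bulges near the stalked pole are expected after about five hours in PYE.

The medium becomes a suspect when an OpgH depletion strain is being made or given another construct. Transformation and selection can then fail in PYE, possibly through low osmolarity, and M2G with inducer is used instead. This culture came from a finished, verified stock and is receiving no DNA, so PYE is appropriate. Moving it to M2G would only delay the phenotype.

Action: Continue the incubation at 30°C and photograph both cultures hourly until at least six hours after washing. Dilute with the matching warm medium as needed to keep them growing. The induced control should retain its shape while the other culture develops bulges.

If no difference appears, repeat with more thorough washing to remove residual vanillate. Also spot serial dilutions on PYE with and without inducer to establish that the stock still requires it.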